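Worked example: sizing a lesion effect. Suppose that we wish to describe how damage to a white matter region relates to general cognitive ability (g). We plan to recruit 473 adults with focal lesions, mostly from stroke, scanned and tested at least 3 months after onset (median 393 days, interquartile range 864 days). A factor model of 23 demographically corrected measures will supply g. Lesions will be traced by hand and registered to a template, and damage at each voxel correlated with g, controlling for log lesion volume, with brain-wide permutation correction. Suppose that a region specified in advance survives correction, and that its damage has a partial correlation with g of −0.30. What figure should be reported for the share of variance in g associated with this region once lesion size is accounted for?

A partial correlation relates what remains of two variables after each has been regressed on the covariate, here log lesion volume. Its square is the share of that remaining variance which they have in common. Uneven recovery time could distort it if testing delay tracked lesion site and strongly affected scores. However, everyone is past the first three months, when most recovery occurs, and nothing suggests that delay depends on site, so it should mainly add a little scatter. The region was also chosen in advance, avoiding the inflation from picking a peak. Since (−0.30)² = 0.09, we report about 9% of the variance in g left unexplained by lesion size.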